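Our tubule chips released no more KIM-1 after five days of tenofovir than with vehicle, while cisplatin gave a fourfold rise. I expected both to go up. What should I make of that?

Most likely, too little tenofovir got into the cells, so I wouldn't read this as evidence of safety. It depends on the basolateral transporters OAT1 and OAT3, which cultured proximal tubule cells often lose. Cisplatin has several routes in, so its fourfold rise shows that your chips report cisplatin injury but says nothing about OAT function. Check the dosing route too, because tenofovir perfused only through the lumen may barely reach those transporters.

The next possibility is that the exposure was too mild or short. Plasma peaks are around 1 µM, but clinical injury usually takes months, and short experiments often need tens to hundreds of micromolar. It is also possible that KIM-1 missed real damage. Tenofovir can impair mitochondria and reabsorption with little cell death, and some compounds even kill cells without raising KIM-1, which has to be expressed and shed. I don't know whether tenofovir is one, so stain any remaining chips with calcein AM, ethidium homodimer-1 and Hoechst. If you have leftover effluent, test for increased lactate and NGAL.

The quickest way to separate these is an uptake test. Give spare chips about 5 to 10 µM 6-carboxyfluorescein basolaterally for 20 to 30 minutes, with and without 1 mM probenecid, then wash with cold buffer and image. Little or no probenecid-sensitive uptake points to missing transport, which qPCR for SLC22A6 and SLC22A8 can support. Clear uptake points towards dosing or the readout.

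If transport is present, repeat with basolateral tenofovir at 10, 100 and 1,000 µM for 10 to 14 days, adding probenecid alone and with the top dose. Protection by probenecid would be good evidence of OAT-dependent toxicity. Sample daily so you catch any brief KIM-1 peak, and finish with ATP or TMRM alongside live/dead counts at every dose. Use about 5 mM glucose, because high glucose can mask mitochondrial injury.

If transport is absent, try fresher primary cells or an OAT1-expressing line. Tenofovir disoproxil fumarate enters without OATs and can show whether the cells are susceptible, although it doesn't reproduce the kidney's exposure in patients. Until then, report tenofovir as inconclusive in this model.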